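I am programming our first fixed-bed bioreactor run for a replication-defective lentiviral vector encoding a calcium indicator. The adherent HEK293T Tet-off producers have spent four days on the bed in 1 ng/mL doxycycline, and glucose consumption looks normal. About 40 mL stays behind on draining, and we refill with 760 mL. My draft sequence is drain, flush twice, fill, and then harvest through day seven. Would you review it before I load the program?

Your 40 mL holdup means that a single refill already dilutes the doxycycline twentyfold. Ignoring drug inside cells, you will have 1 × 40 / (40 + 760) = 0.05 ng/mL, and the next exchange brings that to about 0.0025 ng/mL. Delete both flushes.

Program a gentle drain followed immediately by a slow fill with warm, doxycycline-free complete medium. Send the 24-hour exchange to waste. Collect and refill at 48 hours and every day afterward, measuring infectious titer and shed cells each time.

Flushing can give an impressive early peak that then falls away steeply, whereas an unflushed bed tends to produce more steadily. Disturbance of the cells is a likely contributor, although output can fall with little visible shedding. Judge the run by the sum of titer × harvest volume, divided by bed area.

Bioreactor evidence is sparse, and the size of the benefit is uncertain. If induction lags while the cells remain attached, or you later need only early harvests, compare flushed and unflushed runs with every other setting matched.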